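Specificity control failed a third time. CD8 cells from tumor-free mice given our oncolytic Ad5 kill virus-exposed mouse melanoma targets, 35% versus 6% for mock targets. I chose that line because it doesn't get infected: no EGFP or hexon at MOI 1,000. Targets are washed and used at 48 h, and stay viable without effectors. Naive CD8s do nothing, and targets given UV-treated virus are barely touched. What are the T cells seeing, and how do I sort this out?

My best bet is that your targets are abortively infected and the T cells are seeing early viral proteins. Mouse cells can admit Ad5 and express E1A while staying healthy and showing no EGFP or hexon, even at MOI 1,000. CD8 cells need only a few peptide-MHC complexes to kill. Your UV result fits, since those particles supply capsid but can't express genes. E1A and DNA-binding protein are the leading candidates, and both contain known epitopes in B6 mice.

The quickest check is RT-qPCR for E1A and E2A at 24 and 48 hours in mock, live-virus and UV-virus targets, with infected A549 as a positive control. Use DNase and no-RT controls, because input genomes will be abundant. Stain live targets for MHC class I and CD80 too, without gating on EGFP, since a stalled infection can raise both and may make the cells easier to recognize. Alongside, repeat the killing with MHC class I blockade and an isotype control. Early transcripts plus blocked killing would strongly support this explanation, though they wouldn't prove that E1A is the antigen. To identify it, test uninfected targets pulsed for an hour with about 1 µg/mL of E1A, DNA-binding protein, hexon or irrelevant peptides matched to your strain, then confirm that knocking down the candidate reduces killing of virus-exposed targets.

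Presentation of incoming capsid is less likely at 48 hours, but possible if heavy UV treatment also damaged entry. Suspect it if early transcripts are absent, and retest with the lowest inactivating UV dose or psoralen-inactivated virus at equal particle numbers. If killing survives class I blockade, try blocking NKG2D, since live virus could induce stress ligands that activated CD8 cells recognize.

Your effectors are probably behaving properly, so I'd replace the control. Use a B2m knockout of the line or an MHC-mismatched line, exposed to virus identically and checked for E1A, and keep the mock and UV targets. If your aim is to show tumor-specific killing, use targets that have never seen virus, with an unrelated syngeneic tumor as the negative. Pretreat both overnight with about 10 ng/mL interferon gamma, because melanoma lines such as B16 express very little class I at rest.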